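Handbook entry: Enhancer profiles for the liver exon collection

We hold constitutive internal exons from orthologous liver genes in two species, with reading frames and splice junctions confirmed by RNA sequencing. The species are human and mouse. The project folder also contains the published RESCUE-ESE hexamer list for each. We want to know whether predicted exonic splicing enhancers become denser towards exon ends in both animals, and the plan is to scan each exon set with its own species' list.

1. Use each species' own list, as planned. That choice misleads when a list is dominated by C-rich, A-poor motifs and favours amino acids that are avoided near boundaries, as the zebrafish list does. Here the species are human and mouse. Both lists are already known to be A-rich and to favour the amino acids preferred near boundaries, so neither needs replacing or validating afresh.

2. Define a 5′ flank, a core and a 3′ flank in each exon, using the same lengths in both species. Leave out exons too short to keep these regions apart, so that no position counts twice.

3. Divide the matches in each region by its number of hexamer windows, which is its length minus five. This puts regions of different lengths on one scale.

4. Compare each flank with the core. A ratio above one indicates enrichment at that end, although it does not prove that the matched sites function.

5. Keep any synonymous shuffling as a secondary test. It is conservative because it discards the enhancer signal carried by amino acid choice.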